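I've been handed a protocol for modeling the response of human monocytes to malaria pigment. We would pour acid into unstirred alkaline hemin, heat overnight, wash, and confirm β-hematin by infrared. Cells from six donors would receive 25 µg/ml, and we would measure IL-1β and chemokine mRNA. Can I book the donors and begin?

The protocol establishes what the substitute is made of and how much it weighs, but leaves its physical form to chance. Cells meet the outside of a particle, so chemically identical powders need not be equally potent when one is more finely divided.

Pouring acid into an unstirred solution favors clumps of roughly 0.1 µm crystallites, which infrared can't distinguish from parasite-sized ones. In a mouse macrophage line, the small form boosts IFNγ-induced nitric oxide around threefold and the larger synthetic form twofold, probably owing to surface area. Human cells may differ, but I could end up attributing a quirk of our synthesis to malaria. Nor could I call the result an upper limit. Natural pigment carries lipids, and limited evidence suggests that it can raise monocyte IL-1β when synthetic material doesn't.

Before booking anyone, I need crystals of known size. I'll stir during dissolution and throughout a 20-minute dropwise acidification to pH 4, then anneal undisturbed at 70°C for 18 hours. Any batch that isn't uniformly 0.8–1.0 µm under the scanning electron microscope gets remade. Each donor's cells will then receive the validated batch and natural pigment in parallel, at equal heme doses.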